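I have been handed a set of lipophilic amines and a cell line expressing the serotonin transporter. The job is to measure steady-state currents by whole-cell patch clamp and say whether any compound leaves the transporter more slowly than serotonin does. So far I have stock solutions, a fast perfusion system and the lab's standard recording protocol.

These compounds will cross the membrane as free bases, so the standard bath could give me depressed maxima and long tails as they drain back out. I'll work at pH 5.5 from the first cell, leaving the pipette at 7.2 and making sure serotonin's Km stays near 1 µM. Five-second pulses at −60 mV, normalized to 10 µM serotonin, will give me the curves.

Good curves won't make the tails trustworthy, though. A little escaping amine could still rebind. I need a perfusion line with 100 µM cocaine at pH 5.5, reached within 100 ms and with no rinse in between. I'll use five to ten times Km for every substrate, serotonin included, and fit single exponentials.

I should be ready for every difference to disappear. That would tell me only that release keeps up with the return step. Anything still slow could reflect release or a conformational change.

Reports from other labs don't all agree, so I'll collect buffer washes alongside for comparison and try tenfold more substrate to expose leftover permeation.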